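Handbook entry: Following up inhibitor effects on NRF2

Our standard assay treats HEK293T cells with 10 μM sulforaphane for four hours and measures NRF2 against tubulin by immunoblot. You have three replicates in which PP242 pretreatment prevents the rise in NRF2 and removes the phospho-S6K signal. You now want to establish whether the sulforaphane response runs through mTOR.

1. Run vehicle, PP242, Torin1, rapamycin, and serum and amino acid starvation together, each with and without sulforaphane. PP242 can block induction in this line when the others do not, and repeating PP242 alone would simply repeat any off-target effect.

2. Start Torin1 at 250 nM and rapamycin at 20–100 nM. Torin1 matters most because it is a chemically distinct active-site inhibitor, while rapamycin spares much 4E-BP1 phosphorylation.

3. Titrate PP242 and Torin1 to equal loss of phospho-S6K and phospho-4E-BP1, so unequal mTORC1 inhibition cannot explain a disagreement. Hold oxygen constant, since hypoxia can weaken induction.

4. Subtract unstimulated from stimulated NRF2/tubulin, and test each treatment's difference against vehicle's. This separates induction from baseline shifts.

5. If only PP242 blocks, record a probable off-target effect. If Torin1 also blocks, seek genetic confirmation. Postpone translation experiments until then, because a short half-life does not make NRF2 dependent on mTORC1.

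The discrepancy rests on limited blotting in one line, and findings elsewhere are mixed, so let your own panel decide.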